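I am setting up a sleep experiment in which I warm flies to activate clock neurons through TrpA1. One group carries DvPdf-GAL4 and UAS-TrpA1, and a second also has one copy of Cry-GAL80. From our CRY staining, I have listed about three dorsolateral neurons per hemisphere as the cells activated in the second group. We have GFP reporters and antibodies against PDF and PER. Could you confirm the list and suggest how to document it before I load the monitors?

Add the PDF neurons to your list. With this driver, a single Cry-GAL80 copy blocks the fifth s-LNv and the one CRY-positive LNd. The four PDF-positive s-LNvs keep expressing although they contain CRY, and the CRY-negative LNds apparently do too. Repression depends on the driver and cell type, so neither staining nor a promoter's reported pattern settles it. Too little GAL80 relative to GAL4 is the likely cause, though that is unmeasured.

The evidence is qualitative, so check your own flies:

1. Cross in GFP at the same driver and GAL80 dosage, keeping siblings without GAL80.
2. Stain both for PDF and PER, and image with identical settings.
3. Follow the fibres, since one missing cell is easily miscounted. Those of the two blocked cells should vanish, while the PDF-positive dorsal projection stays green.
4. To exclude PDF neurons, add Pdf-GAL80 and repeat the imaging.

With your present flies, a sleep change abolished by Cry-GAL80 points to the two CRY-positive evening cells. One that persists could still arise from PDF neurons.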